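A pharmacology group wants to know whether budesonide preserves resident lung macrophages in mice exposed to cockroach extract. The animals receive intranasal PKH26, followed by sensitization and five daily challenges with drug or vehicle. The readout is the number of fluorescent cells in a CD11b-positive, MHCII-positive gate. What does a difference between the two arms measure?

Specificity is usually checked at the start and finish, which misses temporary uptake. The measured count equals labeled macrophages plus labeled dendritic cells inside the gate. That second term can rise during challenges and then vanish, while monocytes and granulocytes stay negative.

It must therefore be measured in both allergen-exposed arms, early and late in challenge week, against saline and undyed challenged controls. Separate dendritic cells using CD64 and MerTK, count those labeled, and compare arms without them. Interstitial macrophages may start labeled, so measure their baseline. Uptake with cockroach extract is uncertain until you check.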